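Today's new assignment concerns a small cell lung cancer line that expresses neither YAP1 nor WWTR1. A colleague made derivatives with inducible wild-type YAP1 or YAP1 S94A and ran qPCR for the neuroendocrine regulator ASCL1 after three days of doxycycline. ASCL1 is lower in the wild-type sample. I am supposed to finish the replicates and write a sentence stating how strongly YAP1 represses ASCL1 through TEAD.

So far I have a gap between two samples, and I cannot tell which one moved. S94A is defective for TEAD binding but keeps its other interaction domains. In virus-positive Merkel cell carcinoma, it can raise T antigen expression while wild-type lowers it. That observation comes from few lines and has no known mechanism, so I cannot assume ASCL1 behaves likewise. It is enough to stop me from setting the mutant to zero effect.

First, I will put GFP into the same inducible vector. Every replicate will include all three lines, with and without doxycycline. Uninduced cultures account for differences between lines, and GFP accounts for induction itself.

Next, I will harvest RNA before viability drops, starting with day 3, and measure protein, viability and EdU around day 6. I will dissociate clumps enzymatically. A pilot will check the timing and supply the variance for choosing replicate numbers, because qPCR can miss a twofold change.

I will verify that both YAP1 proteins appear and that only wild-type induces CCN1. Flat CCN1 in the mutant tells me about TEAD activity and leaves its other activities untested.

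Then comes the calculation that matters. With L = log2(induced/uninduced), I will report W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), testing each two-sided. My colleague's comparison corresponds to W − M. A fourfold gap could be fourfold repression, or a halving by wild-type alongside a doubling by S94A.

If W is negative and M is zero or positive, I can write that the repression appears TEAD-dependent and quote 2^(−W) as its fold size. A positive M gets its own sentence. If both fall similarly, I will suspect overexpression stress or a route that bypasses TEAD.

Finally, I will check that ASCL1 protein follows the RNA. I will leave out the word "direct," since nothing here tests that.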